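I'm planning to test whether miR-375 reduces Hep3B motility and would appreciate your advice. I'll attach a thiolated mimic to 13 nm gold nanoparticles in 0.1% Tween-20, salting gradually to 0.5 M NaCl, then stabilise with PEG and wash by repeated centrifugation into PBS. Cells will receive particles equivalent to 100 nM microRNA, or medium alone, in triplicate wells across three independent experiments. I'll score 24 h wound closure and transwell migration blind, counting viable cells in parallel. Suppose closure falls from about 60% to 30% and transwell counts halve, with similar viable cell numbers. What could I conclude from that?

Two assays showing a halving of movement, with similar viable counts, would make a good case that the treatment reduces motility. Cell loss or slower proliferation would have to be substantial to explain that result, and the parallel counts argue against both.

Carry-over from the preparation is a second possibility, since Tween-20 and concentrated salt can disturb cells. Repeated centrifugation into PBS should dilute them by orders of magnitude, however, so they are unlikely to contribute much.

The harder question is which part of the treatment acts. Compared with medium alone, the treated cells receive gold, PEG, a dense polyanionic coat and 100 nM of exogenous RNA, as well as the miR-375 sequence. At roughly tens of duplexes per particle, the dose is a few nanomolar in particles, or some tens of micrograms of gold per millilitre. RNA-coated particles are readily endocytosed and accumulate in vesicles, where such a load can affect adhesion turnover and the cytoskeleton without killing cells. The RNA can also provoke innate responses or compete with endogenous microRNAs. Any of these would affect both assays while leaving viable counts unchanged. PEG makes it less likely that the carrier explains the entire halving, but a partial contribution is credible, and nothing in this design measures it. If control particles alone lowered closure to 45%, half the apparent effect would be unrelated to miR-375.

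The supported conclusion is that this particle preparation reduces Hep3B migration without an evident loss of viable cells. A role for miR-375 is plausible, but its share cannot be judged without another arm. That arm should use identically prepared particles carrying a scrambled or seed-mutated duplex, matched for gold dose and RNA loading. Reduced migration relative to those particles, together with repression of a target such as YAP1 or MTDH, would justify attributing the effect to miR-375.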